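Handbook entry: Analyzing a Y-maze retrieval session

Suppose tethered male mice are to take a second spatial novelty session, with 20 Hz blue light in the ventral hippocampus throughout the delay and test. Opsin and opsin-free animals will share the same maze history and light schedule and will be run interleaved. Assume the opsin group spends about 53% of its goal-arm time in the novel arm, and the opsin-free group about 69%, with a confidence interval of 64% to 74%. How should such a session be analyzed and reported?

1. Check the concurrent controls against 50% first, because the comparison depends on their having a preference to lose. Here their whole interval lies well above chance, so the usual opsin-versus-control analysis stands. In a repeat session with this kind of delay-and-test light, even opsin-free mice can score at chance, probably owing to the light and less likely to retesting. That leaves no deficit to detect, but these controls have kept their preference.

2. Record that both groups shared the schedule, tether and maze history. This is what makes 69% the right baseline. A figure borrowed from sample-phase stimulation could not do that job, whereas these controls already reflect whatever the light and the repeat visit do in your setup.

3. Calculate one score per mouse, as 100 times novel-arm time divided by the sum of novel-arm and familiar-arm time. Leave out the start arm so that chance is 50%. Apply your preset exclusion rules without reference to the scores, to avoid biasing the result.

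4. Compare the groups directly with the planned test, such as Welch's t test, and give the difference, here about 16 percentage points, with its confidence interval. One group beating chance while the other does not is insufficient to show that they differ.

5. Examine distance traveled and total goal-arm time, as in any stimulation experiment. A large change in movement would affect how you describe a lower preference.

6. Report individual scores, the control test against chance and the group comparison, so that readers can see that the assay worked. No extra pilot or redesign is needed to interpret this session. If the group difference is reliable and exploration is comparable, conclude that stimulation during the delay and test reduced spatial novelty preference.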